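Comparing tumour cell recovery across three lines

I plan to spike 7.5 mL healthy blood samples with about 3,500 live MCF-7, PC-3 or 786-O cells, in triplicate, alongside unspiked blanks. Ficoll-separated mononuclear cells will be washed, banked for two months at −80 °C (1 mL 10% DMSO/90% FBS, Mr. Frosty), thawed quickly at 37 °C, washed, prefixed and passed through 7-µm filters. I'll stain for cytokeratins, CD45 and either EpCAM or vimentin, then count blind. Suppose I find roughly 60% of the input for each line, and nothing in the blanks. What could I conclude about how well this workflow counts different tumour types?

Let's imagine that we get 60% for every line, with clean blanks, and later find that the workflow miscounts. Where could the error have hidden?

We might suspect banking, since thawing can rupture cells or leave them damaged enough to pass through the pores. But we spike before Ficoll and freezing, so that loss is already inside the missing 40%. To mislead us about the comparison, it would have to hit one line much harder while another step happened to compensate. With slow cooling in DMSO and serum, only two months of storage and fixation before filtering, that is unlikely. We would need a fresh arm only to learn how much of the loss comes from banking.

Working further back, we reach the choice of cells, which our controls can't test. All three lines are roughly twice the pore diameter or more, so similar retention makes sense. Patients' cells can be smaller, more fragile or more weakly stained, and often number only a few per tube. That could matter considerably for clinical counts, but it doesn't undermine our comparison of these lines.

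We can therefore conclude that the whole workflow, banking included, counts these breast, prostate and renal lines about equally well, recovering around 2,100 of 3,500 cells with no background in the blanks. Raw counts run about 40% low, with no evident bias between lines at this input. We shouldn't treat 60% as a correction factor for patient samples.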